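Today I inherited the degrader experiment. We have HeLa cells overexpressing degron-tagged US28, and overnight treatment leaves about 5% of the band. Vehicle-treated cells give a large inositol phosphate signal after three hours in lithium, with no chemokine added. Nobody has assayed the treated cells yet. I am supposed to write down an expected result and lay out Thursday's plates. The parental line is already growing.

My first instinct is to write down 5% of the signal, but that assumes every receptor adds equally to the output. Abundant US28 can show an apparent reserve without agonist, perhaps because G protein, phospholipase C or substrate becomes limiting. A tenth of the protein can sustain about half the response.

I'll use S = R(1 + K)/(R + K), where R is remaining protein and K is the relative expression giving half the plateau. Taking K = 0.1 and R = 0.05, I predict that a little over a third remains. That K is a loose guess for our tagged construct, so I need a full degrader titration.

Each dose gets assay wells and blot wells, with lysate dilutions for the faint bands. I'll divide counts by total incorporated label, calculate S = (degrader − parental)/(vehicle − parental), and refit K. I'll also vary the time in lithium to check for substrate depletion.

Even if the top dose erases the band, I can't call it zero activity. That role belongs to cells without US28.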